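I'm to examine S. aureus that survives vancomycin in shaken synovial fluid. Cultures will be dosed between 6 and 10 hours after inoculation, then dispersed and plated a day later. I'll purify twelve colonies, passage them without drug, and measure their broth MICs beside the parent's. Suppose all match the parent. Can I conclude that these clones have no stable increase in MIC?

That dosing window is wide for a culture that keeps changing, and treating different stages can give different outcomes. It could span 5–30 µm aggregates, at about 6 hours, and visible clumps, from about 9. Both occur in joints. For an efficacy claim I'd dose by size, test both, and check our timing in a pilot, as labs' results are mixed.

But my measurement comes after the aggregates are gone. Their size might affect how many cells survive, or which, yet each clone is regrown and tested from a standard broth inoculum. A stable rise would show whatever structure it came from.

So I'll proceed as planned, and if the MICs match, report no detectable stable increase in these twelve clones.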